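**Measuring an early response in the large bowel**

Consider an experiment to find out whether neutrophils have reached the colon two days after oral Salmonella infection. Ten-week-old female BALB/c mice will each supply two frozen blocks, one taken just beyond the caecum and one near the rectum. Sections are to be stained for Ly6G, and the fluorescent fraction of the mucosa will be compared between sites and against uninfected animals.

In these mice, distal colonocytes express Ly6G themselves. The distal epithelium stains strongly before and during infection, whereas proximal epithelium shows little or no signal. Fluorescent area therefore makes healthy tissue near the rectum look inflamed, and turns an ordinary regional difference into apparent recruitment.

Neutrophils need an independent marker, and neutrophil elastase serves well in sections. Cut both blocks at 10 µm, including those from uninfected animals. At room temperature, fix for 15 minutes in 4% paraformaldehyde and permeabilise for 10 minutes in 0.3% Triton X-100/PBS. Block for 1 hour in 3% BSA/PBS, then apply conjugated antibodies against elastase and Ly6G overnight at 4 °C. Wash in PBS/0.1% Tween-20, stain with phalloidin for 30 minutes, mount with DAPI and collect confocal images.

The Ly6G channel will show both neutrophils and distal epithelium, so take the measurement from the elastase channel. To decide whether neutrophils have arrived by day two, compare elastase-positive cells per unit of mucosal area at each site with the same site in uninfected mice.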